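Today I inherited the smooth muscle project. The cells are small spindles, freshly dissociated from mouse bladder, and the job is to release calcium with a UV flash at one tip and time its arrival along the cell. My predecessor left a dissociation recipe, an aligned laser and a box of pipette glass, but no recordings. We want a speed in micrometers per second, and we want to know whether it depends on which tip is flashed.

Loading is the decision that matters most. Whole-cell dialysis would give me defined concentrations, but it would also remove native buffers and deliver an endless supply of unphotolyzed NP-EGTA, which binds calcium. The probable result is a sink that weakens signals heading for the pipette. I could underestimate speed as much as about threefold and see a preferred direction that I had created myself. I will therefore use membrane-permeant esters and leave the cells unpatched.

1. I will make 4 mM stocks of NP-EGTA AM and Fluo-4 AM in DMSO.
2. Just before use, I will dilute each to 20 µM in DMEM with 250 µM sulfinpyrazone to limit dye extrusion.
3. After 40 minutes at 37°C, I will rinse three times in L-15 and image immediately at room temperature.
4. I will aim a UV spot about 5 µm wide at one tip, starting near 5 ms and lengthening only until the far tip responds measurably. If loaded neighbors add background, I will use confocal imaging.
5. For every pixel I will compute (F − F₀)/F₀, with F₀ its preflash mean, and plot that against axial position and time. The slope of distance against half-rise time will be my speed.

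Since internal concentrations will be unknown, I must compare directions within a batch and at similar amplitudes. If plateaus lengthen as responses grow, I will suspect dye saturation and weaken the flash. Passive diffusion should keep the spatial peak at the flashed tip, while a late peak elsewhere would suggest release from stores.

This recipe comes from young cochlear explants, so my adult cells may need gentler loading, and esters still add some buffering. The sink explanation is an inference from limited evidence. If anyone later finds an asymmetry in patched myocytes, I will check it in intact ones before believing it.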